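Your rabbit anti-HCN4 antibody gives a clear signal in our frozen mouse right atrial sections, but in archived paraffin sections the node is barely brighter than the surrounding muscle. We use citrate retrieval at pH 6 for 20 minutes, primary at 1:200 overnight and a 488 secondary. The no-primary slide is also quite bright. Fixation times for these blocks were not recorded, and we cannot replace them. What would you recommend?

We recommend switching to a far-red secondary, such as a cross-adsorbed 647 conjugate, and trying pH 9 retrieval. Your bright no-primary slide suggests autofluorescence, which is strong at 488 in paraffin-embedded heart, and prolonged fixation may also have masked the epitope.

First, image a dewaxed, retrieved section without either antibody. If it is equally bright, the background is autofluorescence. If it is dark, dilute the secondary further and block with 5% serum from its host species.

Then work through these steps on adjacent sections from one block:

- Compare your citrate with Tris-EDTA at pH 9 for 20 minutes at 95 to 98°C, extending to 40 minutes if staining stays weak. Use charged, well-baked slides to limit lifting.
- Try the primary at 1:100 and 1:200 overnight at 4°C, with a no-primary control for each retrieval.
- If background persists, use a commercial quencher suited to aldehyde-fixed tissue. Sudan Black B can add far-red background.

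To conserve your blocks, optimize on newly fixed, paraffin-embedded atrium first if possible. Also confirm that your archived sections contain the node, using a neighboring trichrome section and the nodal artery as a guide.

If contrast remains poor, use peroxidase blocking followed by HRP-polymer detection with DAB, which amplifies the signal and avoids autofluorescence. With unknown fixation times, localization will be more trustworthy than intensity comparisons between blocks.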